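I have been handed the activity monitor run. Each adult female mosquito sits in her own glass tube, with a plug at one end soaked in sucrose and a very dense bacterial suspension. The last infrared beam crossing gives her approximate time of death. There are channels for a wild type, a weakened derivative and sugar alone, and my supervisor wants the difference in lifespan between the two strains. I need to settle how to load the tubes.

Normally one plug supplies everything, but then only my controls get a clean drink, and the other death times mix infection with water restriction. That could cost the weakened strain's hosts the most days, shrinking the difference I want. I will fit a sterile water wick at the far end, refresh it daily, and keep matched tubes without wicks for every treatment. I do not know the effect's size in tubes, so I will compare each treatment's medians with and without water, plating guts from spare females to see whether exposure changed too.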